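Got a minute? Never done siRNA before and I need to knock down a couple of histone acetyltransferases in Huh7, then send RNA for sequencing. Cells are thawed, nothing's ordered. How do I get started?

Start by checking your targets and ordering reagents, then run a small qPCR pilot before committing to sequencing. Allow about four weeks to get your RNA.

1. Look up both genes in public Huh7 RNA-seq, such as DepMap. Cancer lines can lack even common chromatin enzymes, and knocking down an absent one gives only off-target effects and noise. If either is below about 1 TPM, test your stock by qPCR and western beside a line that expresses it, and change target or line if it's undetectable.

2. Order two or three predesigned siRNAs per gene (Silencer Select or ON-TARGETplus), a matching non-targeting control and a positive control such as GAPDH. You'll also need RNAiMAX, Opti-MEM, qPCR reagents and primers, antibodies, and an RNA column kit with DNase.

3. Meanwhile, passage the cells two or three times, keep them subconfluent and test for mycoplasma. Resuspend the siRNAs at 20 µM and freeze aliquots.

4. Pilot in 24-well plates. Per well, mix 5 pmol siRNA (from a diluted working stock) with 1 to 1.5 µL RNAiMAX in 100 µL Opti-MEM. Wait 15 minutes, then add about 40,000 cells in 400 µL antibiotic-free medium with serum, giving 10 nM siRNA.

5. Measure mRNA at 48 hours, aiming for at least 70% knockdown from a baseline well above background, and protein at 72 hours. If the positive control fails too, adjust lipid and cell density. If only your target resists, try 25 nM or another siRNA. If cells die in the controls, reduce the lipid.

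6. Take the best two siRNAs per gene into six-well plates, scaling up fivefold. Keep them separate, since agreement between them helps exclude off-target effects. Run three replicates on different days, each with the non-targeting control, and harvest at 48 to 72 hours, once the protein is down.

7. Extract with DNase, confirm knockdown, and send around 500 ng with a RIN of 8 or above. Stranded poly(A) libraries at 20 to 30 million reads per sample are plenty for gene expression.

If your targets are close paralogues, such as EP300 and CREBBP or KAT2A and KAT2B, add a double knockdown because they can cover for each other. Match the total siRNA dose in the control.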